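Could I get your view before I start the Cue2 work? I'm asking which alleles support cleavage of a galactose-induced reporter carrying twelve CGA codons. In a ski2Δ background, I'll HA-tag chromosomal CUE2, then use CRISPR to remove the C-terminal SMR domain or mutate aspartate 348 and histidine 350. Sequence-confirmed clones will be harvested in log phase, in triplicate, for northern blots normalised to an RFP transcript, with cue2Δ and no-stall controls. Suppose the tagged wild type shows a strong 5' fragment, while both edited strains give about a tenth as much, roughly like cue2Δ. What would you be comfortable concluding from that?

The first consideration is whether fragment abundance reflects cleavage. Deleting SKI2 impairs exosome-mediated removal of the 5' fragment, allowing it to accumulate, and all the strains share that background. The no-stall control ties the band to the CGA tract, while the tagged wild type shows that the tag permits activity. Poorer reporter induction could reduce the band, but it would have to fall about tenfold in both edited strains without a matching change in RFP. That is unlikely and would be evident from the full-length reporter on the same blot.

The second consideration is that either edit could destabilise Cue2. A truncation or substitution can plausibly lower protein abundance enough to mimic a null. This matters for explaining why an allele fails, but an allele that makes unstable protein still fails to support cleavage, which is the question being asked. An anti-HA western would address abundance, provided the truncation retains the tag.

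The supported conclusion is that tagged wild-type CUE2 supports stall-dependent cleavage of this reporter, whereas the SMR deletion and the D348/H350 mutant both reduce its product by about 90 per cent, to roughly the null level. The residual signal is not evidence of partial activity, since cue2Δ has it too. The result fits a nuclease role for the SMR domain, but does not by itself show that those residues are catalytic or, if they were changed together, that each is required. That stronger claim would need normal protein levels, single substitutions and ideally an assay with purified protein.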